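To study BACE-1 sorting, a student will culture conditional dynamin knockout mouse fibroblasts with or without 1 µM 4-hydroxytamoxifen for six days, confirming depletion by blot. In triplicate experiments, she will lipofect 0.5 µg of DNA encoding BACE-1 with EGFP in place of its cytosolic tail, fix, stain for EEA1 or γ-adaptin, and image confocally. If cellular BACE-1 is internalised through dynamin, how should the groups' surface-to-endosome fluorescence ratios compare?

Your prediction depends on the reporter entering cells as native BACE-1 does, so consider what the tag displaces. The cytosolic tail carries the DISLL acidic dileucine motif, which engages AP-2 for endocytosis and GGA adaptors for intracellular sorting. Replacing it with EGFP leaves a membrane-anchored protein without its main internalisation signal. That is a large effect: the reporter should accumulate at the surface even with dynamin present, entering mainly through slow bulk membrane turnover.

The other reagents matter less. Hydroxytamoxifen and lipofection can perturb endosomes, but neither would restore the missing signal. Endosomal acidity can dim a luminal fluorophore, but this EGFP faces the cytosol and the cells are fixed.

I would expect high, similar surface-to-endosome ratios in both groups, with little EEA1 overlap and perhaps a small further rise after knockout, even if native BACE-1 depends entirely on dynamin. A convincing depletion blot would not make that null informative. Have your student use full-length BACE-1 with its tail intact, ideally with an ectodomain tag placed after the propeptide for antibody-uptake measurements, and confirm the block with transferrin. That construct should show a higher ratio after dynamin loss, with the tailless version serving as an internalisation-defective control.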